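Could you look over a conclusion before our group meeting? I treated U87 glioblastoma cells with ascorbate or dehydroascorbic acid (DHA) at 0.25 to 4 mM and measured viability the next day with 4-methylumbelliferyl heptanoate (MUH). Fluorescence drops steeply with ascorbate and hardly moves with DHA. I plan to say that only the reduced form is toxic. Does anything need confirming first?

These readings arise from total esterase activity, which need not follow cell number. Confirm the flat DHA curve, because MUH can miss a deficit approaching half even while detecting ascorbate correctly.

Repeat the treatment, read MUH, then immediately wash, fix and stain those same wells for protein with sulforhodamine B (SRB). Count cells in parallel wells. Express both assays as 100 × (treated − blank) / (untreated − blank). If SRB and counts fall, trust them and report DHA as active but weaker. Until then, say only that MUH detected no change and may miss DHA's effect.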